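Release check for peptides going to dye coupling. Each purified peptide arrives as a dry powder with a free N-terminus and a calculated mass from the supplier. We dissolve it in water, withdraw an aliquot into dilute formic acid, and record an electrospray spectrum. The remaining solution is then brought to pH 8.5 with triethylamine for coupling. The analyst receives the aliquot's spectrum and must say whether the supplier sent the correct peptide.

Most people would first match the spectrum to the calculated mass, and that is correct here.

1. Check the order of handling. Aldehydes in trialkylamines can modify N-termini, adding 26 Da in the case of triethylamine, but only after contact. This aliquot was withdrawn before the base was added, so it needs no adduct search or reagent pretreatment.
2. Convert each ion to neutral mass with M = z × (m/z − 1.0073), because electrospray gives several charge states.
3. Accept a match within instrument tolerance, and investigate any mismatch as usual.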